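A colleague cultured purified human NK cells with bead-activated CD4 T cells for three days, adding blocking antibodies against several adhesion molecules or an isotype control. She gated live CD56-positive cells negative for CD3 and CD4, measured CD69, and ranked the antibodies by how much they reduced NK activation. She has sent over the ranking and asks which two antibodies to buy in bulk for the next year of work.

Repeat the culture with NK cells dyed before mixing, and hold the order until then. Activated T cells can pass CD3 to NK cells, and by day three most NK cells may be CD4-dim. Her gate probably omits those that engaged T cells. Since adhesion blockers can alter contact, each antibody may also change which cells get counted.

She should confirm NK purity, label with 5 µM CFSE for 10–15 minutes at room temperature, quench and wash. One batch per donor should supply all treatments and NK-only wells, alongside unlabelled NK and T cell controls. After harvesting with EDTA and pipetting, she should rebuild the ranking from live CFSE-positive singlets, checking CD56 and keeping CD3-positive and CD4-dim cells. Regating the existing files on CD56 alone cannot settle it, because some T cells express CD56.

The activation bias is inferred, so the ranking may survive. For each donor and antibody, the old gate's error is f × [P(retained) − P(excluded)], where f is the fraction of labelled cells excluded and P is the percentage expressing CD69.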